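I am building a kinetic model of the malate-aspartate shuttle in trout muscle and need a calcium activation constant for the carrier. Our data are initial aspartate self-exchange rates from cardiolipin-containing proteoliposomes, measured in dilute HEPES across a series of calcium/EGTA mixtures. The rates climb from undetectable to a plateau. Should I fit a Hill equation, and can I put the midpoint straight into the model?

Remeasure the series at a constant 1.5 mM free magnesium before fitting anything. In dilute buffer, calcium supplies counter-charges to anionic lipids, so your curve may describe the recovery of vesicle function. Its midpoint would give your model a switch that the carrier may not have.

Form the liposomes in 5 mM EGTA and about 3 mM MgCl₂, and retain magnesium during gel filtration and washing. For one metal, total = free + total EGTA × free/(Kd + free), using the apparent Kd for your pH, temperature and ionic strength. Use a chelator calculator for mixtures, because the two metals compete, and readjust each pH.

Titrate the transport domain alone and a folded calcium-site alanine mutant alongside, normalising to incorporated protein. Fit a Hill curve with a free baseline only if the wild type responds and neither control does. If all three are active and flat, omit the calcium term.

Evidence for this artefact comes from one carrier, so let your controls decide. Modelling aspartate/glutamate exchange also requires rates at a controlled membrane potential.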